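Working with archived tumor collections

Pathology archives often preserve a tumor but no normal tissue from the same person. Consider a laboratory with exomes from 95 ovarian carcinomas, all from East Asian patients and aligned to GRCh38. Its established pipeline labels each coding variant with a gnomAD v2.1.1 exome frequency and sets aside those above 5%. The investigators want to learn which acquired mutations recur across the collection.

The answer depends heavily on the database release. A large reference sample gives precise frequencies for listed alleles, yet may omit others that are very common. Liftover losses and differences in coverage, indel calling and quality control are plausible reasons. Omitted polymorphisms then resemble recurrent cancer mutations.

Normalize the calls and annotate them with current, ancestry-matched frequencies, storing absence separately from zero. Remove every variant above the cutoff in at least one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel. Look up recurrent survivors in any further local resource.

As a planning figure, v4.0 exomes remove about a quarter more variants than v2.1.1, while the other sources add smaller gains. Support for this figure is limited, and ancestry, build and quality filters may change it. Obtain your own by applying both releases to the same calls and calculating 100 × (new removed − old removed) / old removed.

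Errors remain in both directions. Review quality flags and allele numbers behind removals when sensitivity matters, and flag survivors as possibly germline when more than half of carriers have allele fractions of 40–60%. Confirmation requires matched normals.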